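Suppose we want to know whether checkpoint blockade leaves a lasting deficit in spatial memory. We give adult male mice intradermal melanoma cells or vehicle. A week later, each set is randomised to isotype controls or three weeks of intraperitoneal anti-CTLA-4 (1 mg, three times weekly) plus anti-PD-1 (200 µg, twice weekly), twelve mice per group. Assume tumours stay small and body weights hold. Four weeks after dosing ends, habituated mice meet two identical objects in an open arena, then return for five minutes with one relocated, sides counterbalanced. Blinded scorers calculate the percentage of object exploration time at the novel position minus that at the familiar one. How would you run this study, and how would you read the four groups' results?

My first thought is that this task depends on mice choosing to explore, and tumours or immune inflammation could dampen that. But the index is a proportion: 20 versus 10 seconds gives the same score as 10 versus 5. Exploration would have to fall enough to weaken learning or leave only a few sniffs to score. With small tumours, steady weights and four weeks of recovery, I think that unlikely, and exploration totals from both sessions will show it.

I also wonder whether the antibodies will have gone. The anti-CTLA-4 dose is large, and a half-life of roughly a week would leave about 6% of the final level, which could still be active. That doesn't undermine a deficit four weeks after dosing, but I wouldn't call it permanent or independent of residual drug.

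I'd run the study as planned, with matched isotype injections, fixed room cues, cleaned objects and one retention delay that untreated mice handle reliably, perhaps an hour. I'd record distance travelled and set a minimum exploration time beforehand. Then I'd analyse the index by tumour, treatment and their interaction, first confirming that vehicle-plus-isotype mice score above zero. A 65:35 split, for example, gives +30.

If both blockade groups score below their own isotype controls while exploring comparably, I'd conclude that the combination leaves a spatial memory deficit at four weeks that doesn't require a tumour. A lower score in melanoma-plus-isotype than in vehicle-plus-isotype mice would indicate an effect of the cancer itself. A larger treatment deficit in melanoma mice, supported by the interaction, would mean that the tumour or the response against it contributes. If all four groups show similar positive scores, I'd report no detectable lasting deficit on this task.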